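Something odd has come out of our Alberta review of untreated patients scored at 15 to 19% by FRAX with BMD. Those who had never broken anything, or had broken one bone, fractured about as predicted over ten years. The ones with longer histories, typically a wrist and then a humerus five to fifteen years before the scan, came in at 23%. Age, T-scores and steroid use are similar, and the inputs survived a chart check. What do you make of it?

The likeliest explanation is that FRAX doesn't count fractures. One and several get the same tick, although risk rises with number, so correct inputs can still give an underestimate. Fractures this old make a recency effect unlikely. For two or more fragility fractures, all over two years old, multiply Canadian FRAX with BMD by 1.3 for major fracture and 1.7 for hip. A wrist plus a humerus qualifies, taking roughly 17% to 22%, close to your 23%.

I'd check three things:

1. Separate number from site, since humerus fractures tend to predict more risk than wrist fractures. Compare observed to predicted ratios for wrist only, humerus only and multiple fractures. If humerus alone is well calibrated, number is the better explanation.
2. Look for falls and unrecognized vertebral fractures, which FRAX would miss and repeat fracturers are more likely to have. Charts and existing imaging should help.
3. Confirm that the gap is statistically secure. With 200 people, 23% carries a margin of about six points. Treat death as a competing risk, because Kaplan-Meier inflates incidence most in frailer groups. If numbers are thin, model fracture count across all FRAX bands.

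The practical consequence is that most of these patients cross the 20% threshold, and the 2023 Osteoporosis Canada guideline already recommends treatment after two or more fragility fractures, whatever the score. I'd flag fracture count on reports, show adjusted beside standard values, and recall those still untreated. The hip multiplier is rough, and both may overshoot after exactly two fractures, so check that your adjusted ratios are near one. Don't adopt a local multiplier until it holds up in another sample.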